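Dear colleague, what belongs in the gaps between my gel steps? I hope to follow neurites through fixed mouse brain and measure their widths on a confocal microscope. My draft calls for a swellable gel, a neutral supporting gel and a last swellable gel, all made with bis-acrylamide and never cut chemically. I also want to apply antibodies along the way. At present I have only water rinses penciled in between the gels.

Your images will come from gels cast inside other gels, and a polymerized bis-acrylamide gel is not inert. It carries unreacted vinyl groups, fixed to the network, which your rinses will leave available to the next polymerization.

Fill both gaps with a quench. In mouse brain this yields a truer expansion. I am relying on how preparations turn out in practice, as opposed to a quantified comparison, and I recommend it as your default.

After denaturation, let the first gel swell about fourfold. Make up ultrapure water with ammonium persulfate and TEMED at 0.2% each, leaving out monomer, and rock the gel in it for 2.5 hours at 37 °C. Follow with half an hour in water at 37 °C and a further wash at room temperature.

Apply your antibodies at this point and post-fix them. Several immunolabels handled in that order remain usable after the second quench. Then cast and wash the supporting gel, give it the same bath and both washes, and cast your last gel.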